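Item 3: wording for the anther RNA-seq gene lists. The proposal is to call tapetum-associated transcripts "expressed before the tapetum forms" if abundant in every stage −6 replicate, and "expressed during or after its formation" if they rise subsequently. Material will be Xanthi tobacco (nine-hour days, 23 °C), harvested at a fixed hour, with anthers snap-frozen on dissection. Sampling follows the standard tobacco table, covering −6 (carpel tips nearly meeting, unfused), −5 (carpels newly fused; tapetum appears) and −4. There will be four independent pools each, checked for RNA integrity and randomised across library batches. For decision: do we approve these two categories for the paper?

The fixed harvest hour takes care of daily expression rhythms, snap-freezing limits dissection responses, and four pools randomised across batches should keep library effects from masquerading as development. I would trust the differences you find between these stages. The labels go further, though, because they say what tissue was present inside the anther, while the buds will be chosen by looking at their carpels.

That link comes from the plants used to build the standard table. Yours are Xanthi grown under nine-hour days at 23 °C, and nothing in the proposal establishes that carpels and anthers keep the same relative timing in that cultivar under those conditions. If the whole flower simply developed more slowly, staging by morphology would absorb the difference. But carpel fusion and anther wall differentiation happen in separate organs, and one could shift slightly against the other.

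A slight shift would matter here, since your boundary lies between adjacent stages. If the tapetum is already appearing when the carpel tips are nearly meeting, ordinary early tapetal transcripts would be abundant at −6 and be reported as preceding the tissue that makes them. Requiring them in every replicate would not help, as all four pools would share the offset. Nor could tapetal markers in the RNA-seq settle it, because whether such transcripts precede the tissue is the very thing you are asking. The table may well hold for your plants, but only their anatomy can show that.

I would therefore hold approval for one check before the main harvest. Fix and section several buds per stage from these plants, staged exactly as for sequencing, and look for a distinct tapetal layer around the sporogenous cells. If it is consistently absent at −6 and present at −5, approve both categories as written and put the sections in the paper. If it appears earlier or later, or the −6 buds are mixed, move the baseline to the latest stage that consistently lacks it and define the two categories from there.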